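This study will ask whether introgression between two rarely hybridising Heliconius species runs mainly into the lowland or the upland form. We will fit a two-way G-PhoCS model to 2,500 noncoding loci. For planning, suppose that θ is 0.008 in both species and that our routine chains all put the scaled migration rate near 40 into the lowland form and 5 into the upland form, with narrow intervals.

We will convert rates to effective migrants per generation by multiplying each by the receiving species' θ and dividing by four. Rates of 40 and 5 then become 0.08 and 0.01.

G-PhoCS gives inconsistent amounts and directions for Heliconius when migrant numbers exceed about 1. That boundary applies to Nm, and these large-looking rates fall far below it once converted. With the chains in agreement, no additional simulations of direction are needed. We will publish both estimates with credible intervals and conclude that introgression runs mainly into the lowland form.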